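When injury weakens the signal by which cells are recognised, the worst injured go unrecorded. In fly larval tissue, a long pulse of genetically triggered killing, followed by recovery, leaves a stress reporter bright in survivors but faint in dying cells, probably because advanced death depletes it. The dying cells then seem never to have responded.

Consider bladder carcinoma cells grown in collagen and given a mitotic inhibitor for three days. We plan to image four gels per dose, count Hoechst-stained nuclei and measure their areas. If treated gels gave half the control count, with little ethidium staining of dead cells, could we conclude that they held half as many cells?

Here too, detection rests on something that the treatment disturbs, so badly damaged cells could drop out of view. Hoechst corresponds to the fly reporter, although no common mechanism is implied. Unstained cells would exaggerate the fall in number, separately counted fragments would mask it, and the remaining intact nuclei would understate the damage.

In renal carcinoma cells, a high dose of the FOXM1 inhibitor FDI-6 can leave about half without a Hoechst-visible nucleus, for unknown reasons, and a dead-cell dye may not flag them. For bladder cells this is only a suspicion, but the conclusion must wait. Stain with 2 µM calcein-AM for 30 minutes, outline bodies without reference to nuclei, and add ethidium-positive cells. Then assign DNA to each body. Unless nearly all hold one nucleus in every condition, count bodies and report the fractions with fragmented and undetectable nuclei.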